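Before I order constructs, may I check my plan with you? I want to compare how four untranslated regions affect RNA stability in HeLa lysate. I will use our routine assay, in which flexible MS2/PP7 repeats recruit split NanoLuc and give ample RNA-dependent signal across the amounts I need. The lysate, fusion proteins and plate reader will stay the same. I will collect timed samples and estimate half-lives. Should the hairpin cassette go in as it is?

Yes, use it as it is. Hairpin spacing needs attention when you adopt a rigid junction to bring reporter halves together, or change the reporter, scaffold or spacer of such a tag. In that setting, a spacer that looks reasonable by distance can give no light.

Your cassette is flexible, and it already supplies enough RNA-dependent signal with this reporter in this lysate. That is the very thing a spacer screen would be trying to achieve. Neither a screen nor a calculation of helical angles would help you estimate these half-lives, and you have no need for a brighter tag.

Put the identical cassette at the same position in all four constructs. Start with equal RNA amounts inside your assay's working range, and run your normal no-RNA and binding-defective controls. Subtract background, convert light to RNA amount with your standard curve, and fit each time course. For a single exponential, the half-life is ln 2 divided by the decay constant.

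Go ahead and order the four constructs with your existing repeats.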